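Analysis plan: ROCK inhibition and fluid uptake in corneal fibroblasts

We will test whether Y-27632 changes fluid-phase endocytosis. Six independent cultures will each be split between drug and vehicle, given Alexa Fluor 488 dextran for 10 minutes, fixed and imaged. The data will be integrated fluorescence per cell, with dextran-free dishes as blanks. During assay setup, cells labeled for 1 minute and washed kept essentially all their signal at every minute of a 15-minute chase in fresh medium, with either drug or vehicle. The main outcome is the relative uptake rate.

The dextran in a cell is what entered minus what left. This complicates an uptake assay when cells expel fluid during the pulse, especially if the treatment also slows that exit. Reduced entry can then be offset by better retention, and a pulse of about 1 minute plus a separate efflux measurement is needed to reveal it.

Here, newly internalized dextran stays in the cells for longer than the planned pulse under both conditions. The chase followed brief labeling and was sampled from the start, so it would have exposed rapid recycling. With negligible exit, fluorescence is the entry rate multiplied by time. We will therefore use the ordinary 10-minute endpoint.

1. Each pair of dishes will receive 1 mg/mL dextran, with drug or vehicle present for 30 minutes in total, including the pulse. Washing and fixation will be identical.
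2. All dishes from a culture will be imaged with the same unsaturated settings. Fields will be chosen in transmitted light, with treatment labels concealed.
3. We will outline cells and exclude those that overlap or touch the image edge. We will subtract the mean signal of the matching blank cells.
4. We will average the corrected values within each dish. The independent culture is the unit of replication, because cells sharing a dish also share its handling.
5. For each culture, we will calculate R = drug mean / vehicle mean. We will test log R against zero with a two-sided t test and report the geometric mean ratio with its 95% confidence interval.
6. We will read R as the relative rate of fluid entry. An interval wholly below 1 will indicate inhibition, and a narrow interval around 1 will indicate little or no effect. A wide interval spanning 1 will be reported as inconclusive.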